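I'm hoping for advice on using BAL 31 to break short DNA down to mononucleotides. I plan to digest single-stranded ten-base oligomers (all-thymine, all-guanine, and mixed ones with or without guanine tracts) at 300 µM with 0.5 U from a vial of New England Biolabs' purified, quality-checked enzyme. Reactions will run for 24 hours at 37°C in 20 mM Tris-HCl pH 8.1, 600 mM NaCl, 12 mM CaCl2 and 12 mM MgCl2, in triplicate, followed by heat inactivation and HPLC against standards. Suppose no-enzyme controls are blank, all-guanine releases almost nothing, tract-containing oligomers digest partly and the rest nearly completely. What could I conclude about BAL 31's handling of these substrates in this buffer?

Your nearly complete digests show that the enzyme is active and sufficient for accessible ten-base substrates, while the blank controls exclude spontaneous breakdown. A contaminating activity could distort the yields, but that is unlikely with purified, quality-checked enzyme. Appreciable phosphatase, for example, would also have depleted the nucleotides in your successful digests.

The more relevant issue is the form the DNA takes. At 300 µM in 600 mM sodium with divalent cations, the all-guanine oligomer should be largely assembled into G-quadruplexes, and guanine tracts can form protected cores with digestible flanks. That could account for your whole pattern. It limits claims about base recognition, but it is part of how these substrates behave in this buffer, which is what you're asking about.

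You can conclude that, under these conditions, BAL 31 converts all-thymine and tract-free oligomers almost completely to mononucleotides, digests tract-containing ones partly, and releases almost none from all-guanine DNA. Quadruplex formation is the likeliest reason, although these data don't establish the mechanism or exclude cleavage into longer fragments. If you need complete digestion of the guanine-rich oligomers, try diluting and heat-denaturing them, then using nuclease P1 or snake venom phosphodiesterase in a buffer low in sodium and potassium.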